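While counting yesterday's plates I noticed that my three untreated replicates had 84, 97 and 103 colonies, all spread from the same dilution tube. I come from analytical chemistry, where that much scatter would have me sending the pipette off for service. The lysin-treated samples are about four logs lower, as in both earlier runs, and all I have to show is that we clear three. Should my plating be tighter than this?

No, your plating is fine. Colony counts follow Poisson statistics, because each aliquot catches a random number of cells, much like shot noise in a detector. With a mean of 95, you expect a standard deviation of about the square root of that, or 9.7, even with perfect pipetting. Yours is 9.7.

That 10% scatter is roughly 0.04 log, against a full log of margin that you have now seen in three runs. Report the log reduction for each independent run, with their mean and standard deviation, and leave the pipette on the bench.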